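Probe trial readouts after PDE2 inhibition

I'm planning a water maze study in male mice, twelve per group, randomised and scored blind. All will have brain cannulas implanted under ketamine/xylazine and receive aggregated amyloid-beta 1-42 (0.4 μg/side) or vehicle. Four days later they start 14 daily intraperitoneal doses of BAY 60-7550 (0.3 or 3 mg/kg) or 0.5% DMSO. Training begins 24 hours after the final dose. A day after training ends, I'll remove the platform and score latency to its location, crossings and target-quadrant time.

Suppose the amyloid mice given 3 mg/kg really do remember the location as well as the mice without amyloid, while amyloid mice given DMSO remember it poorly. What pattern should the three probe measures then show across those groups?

Latency and crossings depend on swimming as well as memory, so a motor effect of surgery or drug could imitate a cognitive difference. However, every group undergoes the same surgery, with about eighteen days to recover before training. The probe also comes several days after the last dose, making an acute drug effect unlikely. A lasting impairment would have to be substantial and specific to one group to overturn the pattern. It would show in tracked swim speed and would affect quadrant time relatively little.

Mice that remember well may also abandon the empty location, diluting their quadrant preference. This matters mainly in long or repeated probes and is unlikely to erase a clear difference in a single trial of about 60 seconds.

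The three measures should therefore agree. Amyloid mice given 3 mg/kg should resemble mice without amyloid, reaching the former platform location quickly, crossing it repeatedly and spending well above 25% of their time in the target quadrant. Amyloid mice given DMSO should show longer latencies, fewer crossings and quadrant time nearer 25%. Latency and crossings will probably be noisier than quadrant time. The supposition does not fix where the 0.3 mg/kg group will fall.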